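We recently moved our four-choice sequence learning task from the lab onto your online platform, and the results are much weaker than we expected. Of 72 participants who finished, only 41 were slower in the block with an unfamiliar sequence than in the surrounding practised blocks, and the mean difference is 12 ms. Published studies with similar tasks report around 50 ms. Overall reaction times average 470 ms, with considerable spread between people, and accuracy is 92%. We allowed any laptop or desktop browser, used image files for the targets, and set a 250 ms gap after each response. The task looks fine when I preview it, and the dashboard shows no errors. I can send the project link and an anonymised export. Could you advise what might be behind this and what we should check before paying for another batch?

My best bet is a difference in the sequences, training or scoring, with online noise adding to it. Your 470 ms and 92% accuracy are normal, and constant device delays cancel in a within-person comparison, so browsers are unlikely to explain the missing 40 ms. The 250 ms gap is standard. I'd check the following in your export before paying for more.

First, confirm what people actually saw, since a logic mistake won't trigger a dashboard error. Rebuild the target order for a few participants per condition, checking that shuffling was off, the sequence repeated intact and the switch came in the intended block. Then split the effect by counterbalancing group. Opposite signs suggest reversed labels or subtraction, which rescoring will fix, while one group near zero suggests a wrong trial list.

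Next, compare the design with your lab version and those papers. Shorter training or an unfamiliar sequence sharing many transitions with the trained one will shrink the effect, and random comparison blocks often inflate published ones. I'd use two matched 12-item second-order sequences, with about 600 to 800 training trials.

If your unfamiliar sequence repeats, also plot that block and its neighbours by repetition. People can adapt within two or three repetitions and take as long to readjust afterwards, shrinking your difference from both sides. If the cost fades, compare the first two repetitions (skipping the first two trials) with the end of training, and report that alongside the whole-block score. This is unlikely to explain the whole gap if those papers also averaged over a repeating block.

Then look at attention. Rescore using median correct times, dropping responses under 150 ms or over 2,000 ms and people below 80% accuracy or taking long breaks. If the effect grows, lapses were masking it, so preregister those rules and use timed breaks with accuracy feedback.

Finally, images that aren't preloaded can appear late yet look fine in your cached preview. Try the live link with the cache disabled and the connection throttled, and preload them if they lag.

If nothing turns up, run 15 to 20 people on the online version in your lab. A restored effect points to unsupervised conditions, and a weak one to the task. When sending the link and export, please include trial-level targets, group assignments and your lab settings.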